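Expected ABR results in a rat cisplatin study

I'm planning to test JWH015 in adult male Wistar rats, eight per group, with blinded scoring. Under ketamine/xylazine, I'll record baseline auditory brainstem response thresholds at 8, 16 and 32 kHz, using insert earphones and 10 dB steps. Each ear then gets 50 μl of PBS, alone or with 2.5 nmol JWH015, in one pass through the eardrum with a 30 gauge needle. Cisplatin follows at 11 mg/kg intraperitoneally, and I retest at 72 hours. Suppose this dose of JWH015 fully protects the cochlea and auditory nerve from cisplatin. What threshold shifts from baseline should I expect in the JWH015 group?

Let's start with a fully protected cochlea and nerve, which contribute no shift, and ask what else could raise thresholds.

First we have the needle and the PBS. A 30 gauge needle makes a hole about 0.3 mm wide, roughly one percent of the eardrum's area. Such holes mainly affect low frequencies and begin closing within days, so we expect little loss at 8 to 32 kHz. The 50 μl is enough to fill much of a rat's middle ear, and would dampen sound if we tested immediately. But saline drains through the Eustachian tube and is absorbed, so most should be gone by 72 hours. To shift the group by a full 10 dB step, we would need persistent fluid, bleeding or inflammation in many ears. After one clean pass, that is more likely in an occasional ear, which otoscopy at retest can help identify.

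Next we have anaesthesia and the earphones. Both are the same at baseline, although rats ill from cisplatin may cool more readily. Modest cooling affects latencies more than thresholds, and a heating pad handles it. Reseating an earphone adds a few decibels of scatter in either direction.

So we should expect shifts near zero at all three frequencies, with group means of roughly 0 to 5 dB and individual ears mostly reading 0 or one 10 dB step either way. The PBS group, which has the same injection, should show clearly larger shifts from cisplatin, probably greatest at 32 kHz.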